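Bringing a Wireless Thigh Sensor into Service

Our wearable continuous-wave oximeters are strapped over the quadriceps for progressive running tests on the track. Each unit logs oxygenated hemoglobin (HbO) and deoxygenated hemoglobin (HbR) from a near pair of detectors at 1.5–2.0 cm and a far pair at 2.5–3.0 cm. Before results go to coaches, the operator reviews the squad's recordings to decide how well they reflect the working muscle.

Most operators first overlay the near and far saturation traces and accept a match. However, the sensor's slope calculation cancels only thin absorbers such as pigment. Millimeters of fat can damp both traces equally.

1. Record adipose thickness beneath every sensor, because lean runners are affected too.
2. Calculate HbT = HbO + HbR and saturation = 100 × HbO/HbT for both pairs, since matching ratios can hide different totals.
3. Take each fall from easy jogging to exhaustion, because starting to move can itself shift readings.
4. Calculate 100 × (HbT_far − HbT_near)/HbT_near. Positive values suggest layering, as muscle contains more hemoglobin than fat.
5. Above all, plot and fit fall = a + b × thickness for each pair, with b's confidence interval. Fat desaturates less, so a negative b supports dilution. Check sex and fitness as alternative explanations. A flat line from a small or uniform squad is inconclusive.
6. Label thickness-dependent falls as probably attenuated, and account for thickness when comparing runners. The evidence is too thin to justify a correction factor.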